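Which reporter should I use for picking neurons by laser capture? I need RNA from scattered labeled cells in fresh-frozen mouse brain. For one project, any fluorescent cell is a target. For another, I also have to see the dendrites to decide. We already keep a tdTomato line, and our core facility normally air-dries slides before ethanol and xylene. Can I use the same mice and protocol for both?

Treat the projects separately. Expect air-drying to erase a soluble reporter, which apparently leaks from cells damaged by freezing and thawing.

Where any labeled soma will do, try your present mice with different handling. Embed the tissue fresh, since snap-freezing it beforehand loses considerable tdTomato. Barely warm each section onto a precooled slide, keep it frozen, then move it rapidly through 70%, 95% and 100% ethanol and xylene. Success varies between labs, so look for distinct cell bodies before deciding whether you need another line.

Where dendrites decide, use Cre-dependent eNpHR3.0-YFP or ChR2-YFP. These ordinary optogenetic constructs tether YFP to a multipass transmembrane protein, and the cell outline survives your core's type of processing. Farnesylated GFP is no substitute, and neither is a construct with a 2A or IRES before the fluorophore. Keep labeling near 10%, because crowded dendrites merge, and identify cells at about 40×.

Retention in brain regions beyond the dentate gyrus is untested, so check yours on the core's microscope. Use unfixed tissue, because fixed sections make even unsuitable reporters look good.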